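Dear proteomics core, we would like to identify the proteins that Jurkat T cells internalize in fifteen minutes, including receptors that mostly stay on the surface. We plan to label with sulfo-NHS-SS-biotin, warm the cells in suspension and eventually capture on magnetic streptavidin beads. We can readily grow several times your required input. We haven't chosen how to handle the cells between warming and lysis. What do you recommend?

Most people worry about having enough material, but your supply covers that. The harder part is isolating a minority that carries the same tag as the majority. You must remove the majority's tag, and even a small proportion left behind can make up much of what you collect.

Your majority is surface protein, whose biotin can be cleaved with MesNa. Should 2% escape, a receptor with 3% uptake would draw about 40% of its signal from outside, and some stationary proteins could be listed as cargo. Residuals are inconsistent between labs even for HeLa, from below 0.1% to around 2%, so for Jurkat this is a possibility to test.

Chill the cells and keep them at 0–4 °C. Strip three times in darkness, for 10–20 minutes each, with fresh 100–300 mM MesNa at pH 8.6. Rinse, then quench with 5 mg/mL iodoacetamide for ten minutes. In a pilot, compare unstripped cells with warmed and never-warmed stripped cells to obtain both uptake and residual.

If too much remains, add 25–50 µg/mL free streptavidin in PBS with 1% BSA for 30 minutes. This requires intact membranes, so confirm that the cells tolerate the repeated spins and retain their internal signal. Wash five times before reductant-free lysis, since carryover would hide the biotin you want. Send us identically treated never-warmed cells too, and we will subtract their signal peptide by peptide.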